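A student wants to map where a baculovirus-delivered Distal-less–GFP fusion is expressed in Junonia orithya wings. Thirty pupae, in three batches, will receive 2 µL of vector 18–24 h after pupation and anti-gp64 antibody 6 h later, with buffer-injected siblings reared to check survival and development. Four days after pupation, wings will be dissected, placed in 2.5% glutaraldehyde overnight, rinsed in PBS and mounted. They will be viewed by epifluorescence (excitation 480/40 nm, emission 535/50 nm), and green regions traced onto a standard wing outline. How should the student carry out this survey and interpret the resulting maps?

Glutaraldehyde reacts with tissue proteins to form products that fluoresce strongly across the green range. After a night in 2.5%, wings will glow through this filter set whether or not they express the fusion, and fixation may also dim GFP itself. PBS rinses will not remove the bound products. Thick, folded or damaged tissue will look brightest, so the tracings could give convincing patterns, repeated in all three batches, that have nothing to do with expression. The buffer-injected siblings would reveal this only if their wings were also fixed and imaged.

The student should therefore image freshly dissected wings in saline, or fix for about 20–30 minutes in 4% formaldehyde. Sibling wings should be processed identically and imaged at the same exposure, because cuticle and scales have some fluorescence of their own. True signal should exceed that background and be nuclear at higher magnification, as expected for Distal-less.

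Only regions meeting those criteria should be traced. Maps made from the glutaraldehyde-fixed wings could not be read as maps of expression.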